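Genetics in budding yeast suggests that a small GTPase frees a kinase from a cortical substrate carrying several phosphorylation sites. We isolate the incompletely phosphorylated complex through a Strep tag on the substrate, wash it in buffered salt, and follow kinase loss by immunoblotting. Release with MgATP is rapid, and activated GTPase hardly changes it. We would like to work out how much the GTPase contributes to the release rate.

Most people would first divide the rate with GTPase by the rate without it. To see why that can fail, consider what a stalled kinase must do. It sheds ADP from its last reaction, then binds ATP, finishes phosphorylation and leaves. The mean times of sequential steps add:

T = 1/a + 1/b,

where a is the ADP departure rate and b summarizes everything afterward. If the GTPase multiplies a by r, the observed stimulation is

S = (1/a + 1/b)/(1/(ra) + 1/b).

When ADP departure is slow, S can be large. If washing has already emptied the pocket, both ADP terms vanish and S equals one, whatever r is.

You must therefore put the first step back. Load the beads with 10 µM ADP in 10 mM MgCl₂ until longer loading no longer reduces ATP-only release. Add 100 µM ATP directly, with or without GTPase, and compare time courses at the same ADP:ATP ratio. Include unloaded, buffer-only and GTPase-only controls.

These amounts come from one other complex, so titrate them. If loading changes nothing, consider missing partners, membranes or phosphatases.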